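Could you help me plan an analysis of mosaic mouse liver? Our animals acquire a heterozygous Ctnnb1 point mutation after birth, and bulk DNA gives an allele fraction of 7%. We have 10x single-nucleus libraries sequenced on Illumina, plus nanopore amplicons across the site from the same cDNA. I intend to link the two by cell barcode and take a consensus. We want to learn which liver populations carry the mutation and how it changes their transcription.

Only the cell barcode links your two datasets. That can yield far too many mutants despite a good consensus, possibly because chimeras and tag errors create spurious molecules.

Keep those calls as a permissive set. Build a strict set too, requiring each barcode and UMI pair to appear under Ctnnb1 in the Illumina data. In each, form quality-weighted UMI consensuses and combine them per nucleus. Expect a mutant fraction near 0.14 × mean(1 − 0.5^n), where n is UMIs per genotyped nucleus, so 7–14%. A severalfold excess calls for higher read and UMI thresholds.

Identify carrier populations from strict calls alone, leaving thinly covered ones unresolved. Because strict matching loses real molecules, compare expression within those populations using permissive calls, and check that strict calls agree in direction.

Evidence for this approach is limited and comes from brain, so test surprises against DNA. In cortical dysplasia, labs dispute whether microglia carry the variant, and surviving strict calls need DNA checks before removal. Treat unexpected mutant Kupffer cells likewise.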